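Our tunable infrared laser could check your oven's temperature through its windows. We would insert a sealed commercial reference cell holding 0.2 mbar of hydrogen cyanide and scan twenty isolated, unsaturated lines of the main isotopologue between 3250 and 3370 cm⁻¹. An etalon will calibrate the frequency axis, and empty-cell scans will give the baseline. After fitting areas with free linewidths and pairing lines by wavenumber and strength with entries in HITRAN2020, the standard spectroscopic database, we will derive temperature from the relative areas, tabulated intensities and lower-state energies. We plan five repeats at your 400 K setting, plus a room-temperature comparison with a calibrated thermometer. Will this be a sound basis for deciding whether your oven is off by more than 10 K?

The first question is whether 10 K changes the spectrum enough to see. Your window covers both branches of the C–H stretch, centred near 3311 cm⁻¹, out to rotational levels around 20. With a rotational constant of 1.48 cm⁻¹, the available lower-state energies span roughly 600 cm⁻¹. At 400 K, kT is 278 cm⁻¹, so a 2.5 percent temperature change shifts the ratio of the extreme lines by about 5 percent. Twenty well-spread areas, each good to 1 percent, should therefore give a precision of 1 to 2 K.

Repeats would not remove errors in the database intensities, so those need separate thought. A common scale error cancels in relative areas, as do the partition function and gas density, including any loss to the walls. What matters is an error that trends with lower-state energy, and it would have to reach about 5 percent across your lines to mimic 10 K. That is unlikely within a strong fundamental band of a simple linear molecule's main isotopologue. It would also appear as a discrepancy of over 5 K in your room-temperature comparison.

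Heating does strengthen hot bands, because the bending vibration lies only about 712 cm⁻¹ up, which raises the possibility of blends or mistaken assignments. However, at 0.2 mbar the lines are essentially Doppler limited, about 0.009 cm⁻¹ wide, while the main lines sit roughly 3 cm⁻¹ apart. Isolated lines matched by both position and strength leave little room for confusion, and free widths accommodate the thermal broadening.

That leaves the cooler air outside the oven. Water absorbs in this region, but its atmospheric lines are around twenty times broader than yours, and the empty-cell scans account for that background. All the hydrogen cyanide is sealed inside the oven, so the outside path adds no cold contribution to its lines.

Yes, I am confident this is a sound basis for detecting an error above 10 K at the cell's position. Go ahead as planned.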